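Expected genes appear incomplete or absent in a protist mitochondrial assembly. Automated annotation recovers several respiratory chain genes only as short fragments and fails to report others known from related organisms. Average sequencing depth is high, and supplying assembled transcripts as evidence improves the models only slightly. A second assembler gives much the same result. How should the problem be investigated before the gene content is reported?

The likeliest explanation is that the genes are present in a form the annotator cannot recognise. High depth and two concordant assemblers make simple assembly failure less likely.

Start by searching a de novo transcriptome, preferably from rRNA-depleted RNA, with related proteins and HMM profiles under the appropriate genetic code. Then align the recovered transcripts to all contigs and raw DNA reads using sensitive BLASTN settings. The pattern should separate the causes:

- Consecutive transcript pieces on different contigs or strands suggest trans-splicing, as in diplonemids, and need manual annotation as modules. Collinear pieces suggest introns, which MFannot handles well.
- Consistent differences between RNA and DNA indicate editing, so annotate from the mature transcript. In diplonemids, dense editing can hide module ends, so before calling a short unmatched stretch a new module, extend both neighbours into their genomic flanks, allowing A-to-G and C-to-T changes from DNA to cDNA.
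- Matching RNA and DNA with recurring internal stops suggest a different genetic code, while intact but weakly matching frames call for HHpred.
- Genes present in reads but missing from the assembly suggest discarded small chromosomes. Revisit contig filters, then try long reads.
- Genes with nuclear coverage and a targeting presequence have probably moved to the nucleus.

Confirm key junctions and edits by sequencing PCR products from cDNA and genomic DNA, with a control lacking reverse transcriptase. Report remaining genes as not detected, unless there is independent support for loss, such as absence of the same complex's nuclear subunits.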